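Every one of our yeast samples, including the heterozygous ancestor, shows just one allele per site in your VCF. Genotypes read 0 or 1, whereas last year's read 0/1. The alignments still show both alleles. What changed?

The samples were almost certainly called as haploid this time. A lone 0 or 1 is a haploid genotype, so the caller had to choose one allele. Your reads are fine.

1. Compare the command lines in both VCF headers, looking for a ploidy setting or file.
2. Have the existing alignments re-called as diploid, using `--sample-ploidy 2` in GATK HaplotypeCaller or `-p 2` in FreeBayes, or removing the haploid setting in bcftools. Regenerate any GVCFs too.
3. Test one ancestor chromosome first, confirming that last year's 0/1 calls return.

Don't just edit the genotypes, because heterozygous sites called as reference may be missing from the file altogether.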